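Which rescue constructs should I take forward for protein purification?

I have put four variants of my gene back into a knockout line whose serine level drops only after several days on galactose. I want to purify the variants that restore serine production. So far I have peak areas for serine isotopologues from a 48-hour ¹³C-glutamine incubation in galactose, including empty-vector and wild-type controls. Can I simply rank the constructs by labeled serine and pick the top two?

Best answer: That ranking could mostly reflect noise. Even over days, glutamine delivers little label to 3-phosphoglycerate (3-PG), so little can reach serine in any construct.

Rank them with a sugar they were not grown on. After about 72 hours in unlabeled galactose, add a small volume of concentrated [U-¹³C₆]glucose directly to the wells, leaving the medium in place. Use the lowest dose that labels 3-PG well in a pilot. Stop at least three wells per construct at 10 minutes and another three at 30. So brief an exposure can leave the established defect visible.

Run ion chromatography–MS for 3-PG and phosphoserine, and HILIC–MS for serine. After natural-abundance correction, calculate M+3/(M+0 + M+1 + M+2 + M+3). Check that 3-PG labels strongly and evenly across constructs. Where it differs, divide product fractions by the 3-PG fraction as an approximate correction.

Choose variants that return product labeling toward the wild-type control. This readout has had little validation, and glucose might reverse some defects quickly, so confirm that empty vector still looks defective and that your choices restore unpulsed pools.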